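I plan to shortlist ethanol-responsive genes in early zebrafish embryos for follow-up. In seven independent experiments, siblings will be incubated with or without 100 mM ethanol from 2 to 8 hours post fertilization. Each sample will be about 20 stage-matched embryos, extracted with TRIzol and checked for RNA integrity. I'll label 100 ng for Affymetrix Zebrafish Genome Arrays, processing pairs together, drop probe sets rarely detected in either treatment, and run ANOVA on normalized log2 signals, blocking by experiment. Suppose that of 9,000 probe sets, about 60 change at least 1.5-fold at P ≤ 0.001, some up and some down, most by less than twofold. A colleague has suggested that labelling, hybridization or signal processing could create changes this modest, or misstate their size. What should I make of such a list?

Treat the list as a sound shortlist of ethanol-responsive genes. Most entries should be real, and changes below twofold are a reasonable response to six hours of exposure, particularly in whole embryos, where a response in some cells is diluted by the rest.

For labelling or hybridization to create these changes, it would have to favour one treatment consistently across seven independent experiments. Your design gives it little opportunity. Siblings are stage-matched, RNA is checked, input is equal, and each pair is processed together. A transcript that labels poorly or a probe that binds weakly does so in both treatments, so that bias largely cancels in the ratio. Blocking removes shifts between experiments, and the remaining random variation enters the error term against which each change is tested. Normalization could mislead if much of the transcriptome moved in one direction, but a few dozen changes going both ways give no hint of that.

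Chance is the contribution you can put a number on. Testing 9,000 probe sets at P ≤ 0.001 should yield about nine false positives if nothing responds. Against 60 hits, that suggests a false discovery rate of roughly 15%, and the 1.5-fold requirement probably lowers it.

The sizes are approximate, as your colleague suggests. Background and signal processing tend to compress array ratios, while selecting on a cutoff tends to flatter the genes that only just pass. A measured 1.6-fold change might really be 1.4-fold or twofold, but the direction would be the same and the gene would still merit follow-up.

Collapse probe sets that represent the same gene, then rank the genes by effect size, consistency across the seven pairs and biological interest. Take the best of the induced and repressed candidates into your planned follow-up.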